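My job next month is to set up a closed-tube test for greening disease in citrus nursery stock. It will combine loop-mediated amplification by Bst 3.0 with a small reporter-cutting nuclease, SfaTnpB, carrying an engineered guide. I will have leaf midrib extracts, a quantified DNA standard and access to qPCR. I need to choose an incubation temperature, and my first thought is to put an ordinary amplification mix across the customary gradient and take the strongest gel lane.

On reflection, that would select for amplification, when what I need is detection. With primers and polymerase at full strength, this pair makes plenty of DNA at 54–65 °C and stays dark. Those two components together inhibit the nuclease, so its tolerance of about 55 °C on its own is a poor guide. The best detection comes at 46–48 °C in a thinner mix, even when the lane looks empty.

Each 35 μl will therefore get 1.2 μl primer mix, 1 μl Bst 3.0, 3.5 μl dNTPs, 2.5 μl amplification buffer, 1.5 μl MgSO4 and 2.5 μl 10× FastDigest Buffer, with 250 nM nuclease, 750 nM guide and 250 nM reporter. Much less primer would cost me signal. I'll allow 40 minutes at 48 °C, then 5 at 80 °C, expecting to reach a few copies per microlitre.

The optimum could sit lower, so I'll also run standard dilutions and blanks at 44 and 46 °C. If either detects fewer copies with clean blanks, I'll take it forward to the qPCR comparison on leaves. If neither does, I'll stay at 48 °C.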